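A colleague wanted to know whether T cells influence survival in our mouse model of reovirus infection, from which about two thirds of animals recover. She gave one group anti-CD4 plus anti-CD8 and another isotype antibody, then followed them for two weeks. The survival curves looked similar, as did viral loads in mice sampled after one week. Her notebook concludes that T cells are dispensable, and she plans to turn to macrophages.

The conclusion is premature. T cells can injure tissue and restrain each other, so mice missing both subsets can survive significantly better than mice missing either one. Her design would hide both effects. Evidence for this reversal comes from one immunodeficient model, and others behave differently, so she needs to test her own.

She should run isotype, anti-CD4, anti-CD8 and combined groups concurrently, confirming depletion in the affected organ in spare animals. About 25 per group gives 80% power for a fall to one fifth surviving, while a fall to two fifths needs 70–80. Each depletion should be compared with control by log-rank test at 0.05/3, followed by corrected comparisons of combined against single depletion.

Her follow-up was also short, since similar early loads can precede poor clearance. She should maintain depletion, weigh daily and measure tissue virus at about three weeks, remembering that only survivors contribute. A change in recovery or clearance deserves pursuit. She should drop T cells only when confidence intervals for all three depletions exclude worthwhile effects.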